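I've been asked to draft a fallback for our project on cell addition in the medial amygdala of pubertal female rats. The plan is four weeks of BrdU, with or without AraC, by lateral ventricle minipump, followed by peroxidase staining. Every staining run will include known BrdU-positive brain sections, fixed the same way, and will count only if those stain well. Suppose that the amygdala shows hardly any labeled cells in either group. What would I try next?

My first thought would be poor DNA denaturation, but the positive sections in each accepted run cover that. What remains is that I'm releasing a marker in one compartment and looking for it deep in another. Anything that is steadily lost on its journey settles into a gradient, and beyond some depth there is too little to work. More time won't necessarily help, because the losses continue too.

For me, the source is the ventricle and the far end of the gradient is the amygdala. Blank sections might tempt me to report that it gains no cells, when its progenitors may simply never have met BrdU. And AraC has the same journey to make.

In rats, both drugs given this way work chiefly beside the ventricles and seem to miss the medial amygdala. Clearance is the probable reason, though the evidence is only qualitative.

So I won't propose a longer infusion. I'll move BrdU to daily intraperitoneal injections in both groups, at the lowest dose in the 50–200 mg/kg range that counts reliably and spares growth. Then I'll test AraC on its own merits, against vehicle, in the amygdala and the anteroventral periventricular nucleus. If only the latter loses cells, I'll suggest local infusion, with fresh validation, or another target.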